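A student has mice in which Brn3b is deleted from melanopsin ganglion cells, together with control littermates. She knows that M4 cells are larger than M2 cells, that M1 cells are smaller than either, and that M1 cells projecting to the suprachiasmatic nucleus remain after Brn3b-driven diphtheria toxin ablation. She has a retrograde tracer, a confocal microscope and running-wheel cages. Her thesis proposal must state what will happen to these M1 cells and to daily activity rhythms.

Question 1. Most people would first predict that nothing happens, since the cells survived ablation. What should she do before accepting that?

She should measure expression. Ablation reports only life or death, and a weakly active locus could yield sublethal toxin alongside useful Brn3b, although that explanation is inferred. She should label the cells retrogradely from the suprachiasmatic nucleus in controls, perform fluorescent in situ hybridization, and subtract background from each cell's mean intensity. Knockout retina checks specificity. If sensitive assays found nothing, she would have no reason to predict a direct effect.

Question 2. Assuming she finds weak expression, what anatomy should she predict, and how should she test it?

She should rank subtypes by expression and see which traits follow. Brn3b, soma size and arbor size all fall from M4 through M2 to M1. Deletion should therefore give all three smaller somas and smaller, simpler arbors, taking M1 below its usual values. Subtypes should stay recognizable, with stratification largely intact, and electrophysiology need not change.

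She should record positions, compare matched regions, and check for larger effects ventrally, where these cells express more. Stratification and markers will confirm identity before she blames mislabeling. Cell counts will distinguish altered cells from missing ones.

Question 3. How should she test behavior, and what can she conclude?

She should record wheel running for three weeks under a 12:12 cycle at 100 lux and analyze the final eight days. She should expect a lower chi-square periodogram peak, earlier and more variable onsets, and a higher ratio of light-phase counts to total counts. Period and total activity should be similar, and the mice should still entrain, so a yes-or-no score would miss the deficit.

The supporting samples are small, so she needs a pilot to estimate magnitude. Because all melanopsin subtypes lose Brn3b, assigning the effects to its loss in these cells requires projection-restricted deletion.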